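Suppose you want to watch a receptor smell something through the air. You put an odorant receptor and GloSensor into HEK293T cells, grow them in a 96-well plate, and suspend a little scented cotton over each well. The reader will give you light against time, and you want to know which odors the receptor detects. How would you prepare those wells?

Each curve begins with molecules leaving the cotton and dissolving in the medium. They activate the receptor, cAMP rises, and the reporter uses its substrate to make light. Now, hearing that, many of you will see the medium as a barrier and want to pipette most of it away.

Do that and your response shrinks. Go from fifty microliters down to twenty, and roughly two thirds of your peak disappears. Perhaps the cells begin to dry, or perhaps you have taken away substrate; the reason is still open. Either way, you might write down that the receptor barely notices an odor that it detects perfectly well.

And imagine leaving a little more in one row and a little less in the next. You would see different peaks and be tempted to explain them with biology. The same care applies to the unstimulated wells that you subtract at each time point, because they must represent the same conditions. So leave fifty microliters on your cells, and make it fifty in every well, blanks included.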